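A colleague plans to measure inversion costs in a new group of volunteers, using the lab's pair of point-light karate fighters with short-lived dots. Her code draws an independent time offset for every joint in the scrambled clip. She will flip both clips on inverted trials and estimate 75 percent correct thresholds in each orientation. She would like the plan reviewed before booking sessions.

The thing to look for in a plan like this is whether scrambling leaves limbs internally intact. When a whole arm or leg takes a single offset, observers viewing such fighters need about as much scrambling upright as inverted. An experiment meant to measure an inversion cost then misses it, even though the manipulation seems suitably configural.

Her code offsets each joint independently. The wrist already falls out of step with the elbow and shoulder, and the ankle with the knee and hip. This is conventional temporal scrambling, which breaks up limbs and gives an inversion cost. She has no reason to rewrite it to reuse three offsets across limbs, since that arrangement serves to match a whole-limb condition and her design includes none.

The presentation and threshold procedure are also appropriate. She should vary the spread of offsets as usual, divide each volunteer's inverted threshold by the upright one, and summarize those ratios across the group. I recommend keeping the code and booking the sessions.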